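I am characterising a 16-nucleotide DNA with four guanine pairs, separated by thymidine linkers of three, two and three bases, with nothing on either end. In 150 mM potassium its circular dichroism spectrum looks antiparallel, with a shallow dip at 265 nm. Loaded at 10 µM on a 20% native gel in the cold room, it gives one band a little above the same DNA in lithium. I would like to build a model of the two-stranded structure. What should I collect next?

Establish that there are two strands before modelling them. A single strand folded as a two-tetrad chair with anticlockwise lateral loops can trail unfolded DNA, just as multimers do. Your band fits either, and your linker lengths suggest that chair. This pattern rests on few assignments, only one confirmed, so test it as follows.

1. Let annealed samples equilibrate in the cold for about two weeks, then repeat the gel. Remember that the lithium control runs slightly faster than unfolded DNA in potassium.

2. Follow absorbance at 295 nm while heating and cooling at 0.2°C per minute, using about 10 µM DNA. Separated curves point to multimers. Overlapping curves support a monomer but do not prove it.

3. Acquire an imino proton NMR spectrum. Expect eight peaks from a two-tetrad monomer, several above 12.0 ppm. Multimer peaks fall mostly below 11.7 ppm, with at most about two higher. Rely on the positions, since a symmetric dimer also gives eight.

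4. Move the sample into D2O. The monomer's imino signals vanish at once, while buried tetrads in multimers keep some overnight.

5. Make one sample with tenfold less DNA and another with tenfold less potassium. Peaks whose relative intensity rises belong to monomer. The potassium change is often more revealing.

6. Relate everything to the gel concentration using [dimer]/[monomer] = K × [free monomer], where K is the association constant. A dimer that is obvious at 400 µM in the NMR tube may be negligible at 10 µM.

If these tests indicate one strand, slow migration and your shallow trough suggest the anticlockwise chair. Confirm that by two-dimensional NMR, because circular dichroism cannot separate two-tetrad hybrid and antiparallel folds. State the strand number together with its evidence and concentrations.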